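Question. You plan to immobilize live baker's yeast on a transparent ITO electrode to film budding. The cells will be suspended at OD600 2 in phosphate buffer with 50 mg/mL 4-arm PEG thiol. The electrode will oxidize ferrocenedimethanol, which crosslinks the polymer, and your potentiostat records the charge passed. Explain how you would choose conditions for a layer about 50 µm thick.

Model answer. The crosslinking agent must travel through a suspension containing something else that could use it. When two processes depend on one limited pool, the total can look ample while little is free for the process of interest. A tagged splicing factor, for example, can barely show up at DNA damage until its expression is raised, probably because splicing keeps most of it occupied.

Yeast might similarly claim the oxidized mediator, reducing it and sending it back to the electrode. Current would flow without making crosslinks, and a setting chosen by charge would give too little gel. With E. coli, probably for this reason, charge accumulates with little growth below about 2 mM mediator, even at modest loading. For yeast this is only a suspicion, and any threshold must be measured.

I would therefore settle concentration before time. Starting at 5 mM and +0.8 V, with yeast present, I would test 0.5–5 mM for 10–120 s. Using fluorescently labelled PEG, I would plot rinsed thickness against charge separately for each concentration. A flat curve calls for more mediator, and gelation with yeast-sized inert beads would implicate the cells. Only when safely above the threshold would I adjust time to reach 50 µm.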